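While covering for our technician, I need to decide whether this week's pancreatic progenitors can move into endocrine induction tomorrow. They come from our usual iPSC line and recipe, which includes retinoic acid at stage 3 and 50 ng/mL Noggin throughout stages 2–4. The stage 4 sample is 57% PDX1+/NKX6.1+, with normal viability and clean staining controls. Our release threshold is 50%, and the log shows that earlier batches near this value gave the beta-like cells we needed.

These percentages come from dissociating a sample well, staining two transcription factors and counting the single cells positive for both. The count treats all double-positive cells as progenitors, so I should consider whether that is reasonable here.

It can mislead when cells pass through stages 2–4 without BMP inhibition. Double-positive cells may then also express CDX2 and other intestinal genes, and endocrine yield can be very poor. A brief early dose of inhibitor would leave me doubtful too. This batch, however, had Noggin for all three stages, in a line and recipe that already give good endocrine output. I have no reason to hold it for an extra CDX2 panel, and there is no protocol change to validate.

The ordinary reading stands. The controls are clean, viability is normal and 57% clears our threshold. I will record the batch as passed, start induction tomorrow and measure C-peptide/NKX6.1 at the end, as we always do.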